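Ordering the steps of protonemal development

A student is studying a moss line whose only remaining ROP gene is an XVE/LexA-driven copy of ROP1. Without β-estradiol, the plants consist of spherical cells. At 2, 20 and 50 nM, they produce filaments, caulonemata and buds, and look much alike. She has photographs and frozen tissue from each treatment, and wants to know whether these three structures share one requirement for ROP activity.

Her lowest dose is already 2 nM. Rescue can be finished below 1 nM, passing through distinct stages at twofold intervals, so these plates cannot establish a shared requirement. She should repeat with solvent and 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, adjusting for her line. A further plate at 1 µM tests the apparent plateau, and any gain in expression or rescue calls for titration between 1 nM and 1 µM. Thresholds should come from morphology, since RT-qPCR can miss low-dose differences and transcripts may level off beneath the wild-type family total.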